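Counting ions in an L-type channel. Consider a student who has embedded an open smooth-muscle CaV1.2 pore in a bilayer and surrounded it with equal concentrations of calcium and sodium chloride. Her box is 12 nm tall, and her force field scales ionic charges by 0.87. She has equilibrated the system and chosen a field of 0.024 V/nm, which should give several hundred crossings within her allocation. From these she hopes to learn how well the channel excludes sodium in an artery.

A field must first be translated into an effective voltage. Multiplying scaling factor, field and box height gives 0.87 × 0.024 × 12, or about 0.25 V. At this voltage she should expect little selectivity, even from a good model.

The pore discriminates by obstruction. Two calcium ions occupy the filter until a third knocks one onward, whereas sodium must squeeze past them over a higher barrier. A strong field plausibly weakens the block or eases the bypass, although the mechanism remains uncertain. A preference of a few dozen at 100 mV can thus approach unity at 200 mV.

She should lower the field to about 0.0095 V/nm, giving roughly 100 mV, and accumulate tens of microseconds across replicates. She should then report the crossing ratio with its voltage and counting interval, comparing it only with ratios obtained at that voltage. A parallel run without calcium will reveal whether sodium is being blocked.

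The safe range has been mapped only coarsely. Any claim that selectivity rises further below 100 mV would require her to simulate there.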